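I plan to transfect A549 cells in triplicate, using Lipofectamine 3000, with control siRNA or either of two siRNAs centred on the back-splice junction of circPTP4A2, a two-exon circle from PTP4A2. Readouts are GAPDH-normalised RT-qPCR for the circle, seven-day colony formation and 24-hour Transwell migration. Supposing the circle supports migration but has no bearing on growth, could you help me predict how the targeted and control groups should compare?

I first wonder whether these siRNAs would also silence linear PTP4A2, since its product, the phosphatase PRL-2, can influence both growth and motility. Each half of the junction sequence exists in the linear message, but a centred siRNA has only about ten contiguous matching bases there, generally too few for efficient cleavage. Seed-mediated repression remains possible, though it is usually modest and unlikely to produce the same strong phenotype with two different seeds. I would measure the circle with divergent primers and check the linear transcript using an exon outside the circle.

Next I think about timing. Knockdown fades as A549 cells divide, so a seven-day colony assay could understate a growth effect. Here, though, the circle is assumed to have no bearing on growth, so there is nothing for that recovery to hide. A Transwell assay started around 48 hours after transfection should fall within the period of good knockdown. The circle's resistance to exonucleases won't protect it, because Argonaute cuts internally.

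I also ask whether cell number could masquerade as migration, given that A549 cells can roughly double in 24 hours. That would require a substantial difference in division or survival between groups. Losing the circle should cause neither, and the control receives the same Lipofectamine exposure, so seeding equal numbers of viable cells should make the comparison fair.

I therefore expect both targeted groups to show clearly lower GAPDH-normalised circPTP4A2 and fewer cells crossing the membrane than the control, with colony number and size about the same in all three groups. The siRNA that depletes the circle more should tend to reduce migration more, although I would expect a partial reduction rather than a complete block.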